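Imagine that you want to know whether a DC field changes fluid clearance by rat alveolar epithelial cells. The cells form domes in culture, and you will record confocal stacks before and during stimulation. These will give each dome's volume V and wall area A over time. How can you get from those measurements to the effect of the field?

Conservation of fluid gives dV/dt = JA − L, where J is inward transport per area and L is escape through leaks or collapse. Shrinkage therefore cannot fix J's sign.

Some kidney domes deflate amid field-driven migration but inflate when PI3K inhibition stalls it, so check yours by crossing field on/off with inhibitor present/absent, trying 25 µM LY294002 first. If untreated domes inflate in the field, omit it. Otherwise, select stationary regions blind to volume and calculate:

R = (ΔV/V₀)field+drug − (ΔV/V₀)drug alone.

Report R as the volume response under PI3K inhibition.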